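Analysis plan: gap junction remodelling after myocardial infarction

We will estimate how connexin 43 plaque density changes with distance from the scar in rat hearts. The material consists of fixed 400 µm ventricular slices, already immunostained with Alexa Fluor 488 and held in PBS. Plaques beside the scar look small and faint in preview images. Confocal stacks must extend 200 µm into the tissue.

Density estimates depend on detecting faint plaques, so the mounting medium will be settled first. Standard RIMS will not be the default. Its iohexol dims xanthene dyes, including Alexa Fluor 488, in a concentration-dependent way, and losing weak plaques beside the scar would exaggerate the gradient.

Our leading candidate is OPTIClear, which lowers iohexol to 32% w/v and restores refractive index with 25% w/v 2,2'-thiodiethanol and 20% w/v N-methylglucamine at pH 7-8. It causes some dimming too, and support comes chiefly from dye tests and brain, so we will validate it in myocardium.

Spare slices will be imaged in PBS, equilibrated in one candidate each, and reimaged with unchanged settings. Retention will be (plaque minus background in medium)/(plaque minus background in PBS), measured superficially so that improved transparency does not conceal dimming. We will adopt the brightest medium that resolves plaques at 200 µm after the expected imaging delay.

With medium and immersion time fixed, counts will be modelled against distance, using log volume as an offset and animal as a random effect.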